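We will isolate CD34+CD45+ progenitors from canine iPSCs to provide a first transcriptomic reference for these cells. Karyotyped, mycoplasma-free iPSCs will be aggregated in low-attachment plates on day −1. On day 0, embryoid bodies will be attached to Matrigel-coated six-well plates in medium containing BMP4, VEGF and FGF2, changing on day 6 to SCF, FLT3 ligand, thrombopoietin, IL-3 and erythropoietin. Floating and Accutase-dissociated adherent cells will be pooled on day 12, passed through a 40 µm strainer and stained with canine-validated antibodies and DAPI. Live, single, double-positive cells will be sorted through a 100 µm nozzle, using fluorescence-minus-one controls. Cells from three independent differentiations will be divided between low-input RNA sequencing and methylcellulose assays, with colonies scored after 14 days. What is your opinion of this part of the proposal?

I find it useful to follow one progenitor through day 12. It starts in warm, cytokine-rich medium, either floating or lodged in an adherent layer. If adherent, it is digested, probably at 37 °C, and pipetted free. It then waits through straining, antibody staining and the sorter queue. That handling is routine, but would the cell still be a double-positive progenitor so late? Principles cannot fix the date. What has been measured in these canine cultures, though from few lines, is that the population emerges on days 6–7 and can disappear by day 9, while increasingly erythroid floating cells accumulate. Day 12 could leave almost nothing to sequence.

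I would plan for day 7 and confirm that timing first. Count embryoid body attachment as day 0, and set aside wells for each of days 5–9. Retain floating cells at the day 6 medium change. Stain floating and adherent cells daily, multiplying viable counts by the double-positive fraction. Then sort all three differentiations on the day with the highest yield.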